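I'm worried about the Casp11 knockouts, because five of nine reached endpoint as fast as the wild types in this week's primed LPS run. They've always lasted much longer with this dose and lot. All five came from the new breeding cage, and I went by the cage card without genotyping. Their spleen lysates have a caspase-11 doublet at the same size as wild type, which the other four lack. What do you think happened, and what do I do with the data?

Those five are almost certainly not knockouts. Caspase-11 normally runs as a doublet at about 43 and 38 kDa, and its presence in exactly the animals that behaved like wild types points to genotype. The other four argue against a problem with the LPS or priming.

There are two likely explanations:

- A breeder in the new cage is wild type or heterozygous. Paired with a knockout, it would produce heterozygous pups that express caspase-11 and can be susceptible. Replace the pair with verified knockouts.
- The card or animals were swapped at setup or weaning. Check ear marks, birth dates and transfer records, and look for your real knockouts under another card.

Genotype all nine and both parents, with known knockout, heterozygous, wild-type and no-template controls. Frozen spleen will do for DNA. Heterozygous offspring point to a wrong breeder, while two knockout parents mean swapped pups or a different sire. Wild-type offspring suggest the whole pair or litter was mislabeled. If the five type as knockouts, check sample identities and repeat the PCR and blot with fresh tissue.

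Keep the data, but don't count the five as knockouts or move them into the wild-type group. Apply one rule to every animal, based on confirmed genotype regardless of outcome, and report the five separately, explaining that genotyping was done afterward. The remaining four can be compared with wild types once confirmed, though I would treat that as preliminary and repeat with verified mice. Any comparison among your wild-type groups should still stand.

Meanwhile, hold that cage's offspring out of experiments and breeding, tell the colony manager, and trace any already used or shared. If you need replacement breeders, your older verified stock is the quickest source. From now on, genotype breeders at pairing and bank an ear punch from every experimental mouse.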